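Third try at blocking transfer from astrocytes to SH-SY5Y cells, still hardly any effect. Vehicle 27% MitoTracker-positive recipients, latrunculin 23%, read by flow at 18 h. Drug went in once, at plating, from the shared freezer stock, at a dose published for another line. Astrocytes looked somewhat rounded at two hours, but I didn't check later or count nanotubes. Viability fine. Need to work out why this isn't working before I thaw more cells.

My best bet is that you haven't had a sustained actin block. Rounding at two hours suggests some activity, but the dose is untested in these cells, the stock's history is unknown, and the effect may have worn off. Check whether it's latrunculin A or B, since B in particular loses activity in serum.

Before another full run, use a few spare wells to compare fresh latrunculin A at 0.1, 0.3 and 1 µM with the shared stock and vehicle. Fix gently at 2, 6 and 18 hours, stain with phalloidin and count bridges suspended above the substrate. If only fresh drug works at a matched dose, it's the stock. If nanotubes never disappear, you need more drug, and if they return, redose or shorten the assay to six hours. Cytochalasin D is the fallback.

The next suspect is MitoTracker leakage, which latrunculin wouldn't stop. Check the existing plots today for a shift of the whole recipient peak, tightening the singlet gate while you're there. Donors keep releasing dye after rinsing, so if you stain and mix on the same day, instead wash well, rest them in dye-free medium for about 24 hours and wash again at harvest. To check that's enough for your cells, the pilot should also include filtered conditioned medium from stained astrocytes and a transwell. If the medium still labels recipients, switch to mito-GFP donors.

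If genetically labeled mitochondria still transfer with nanotubes demonstrably gone, look at vesicles or released mitochondria, both plausible routes for astrocytes.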